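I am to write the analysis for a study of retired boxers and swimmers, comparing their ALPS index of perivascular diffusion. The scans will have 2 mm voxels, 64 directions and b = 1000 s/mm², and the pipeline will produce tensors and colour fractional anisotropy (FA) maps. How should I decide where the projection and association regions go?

I will be reading one property from a number that also depends on how the material is built. Whenever groups differ in construction, that difference can pass for the property. I remember that heat-set legume gels can give way easily under compression, probably because they hold air pockets, although their protein network need be no weaker.

What is built into my voxels? ALPS rises with left–right diffusion, and water moves readily along any axons running that way. If boxing damages those axons, the swimmers will score higher, and I could announce a perivascular injury that is really a difference in wiring.

I could slice a gel to see its holes, but the colour map shows only the leading direction. Crossing fibres inflate ALPS in voxels that look perfectly blue or green and have normal FA. The known marker is a high λ2/λ3, the middle tensor eigenvalue over the smallest. I will black out everything above about 1.8, after checking that cutoff against known crossings and coherent tracts in pilot scans. With group labels hidden, I will place 2 × 2 voxel regions in the unblackened bands on both sides. Because the mask may also remove real signal, I will report ordinary placement too.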